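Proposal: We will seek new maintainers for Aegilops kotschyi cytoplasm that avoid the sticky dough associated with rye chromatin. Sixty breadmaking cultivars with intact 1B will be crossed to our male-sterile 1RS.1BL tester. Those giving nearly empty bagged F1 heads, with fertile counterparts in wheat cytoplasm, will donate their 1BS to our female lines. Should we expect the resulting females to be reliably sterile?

Review: You would select for the absence of an effect in one genotype, then rely on that absence in others. This works when the gene itself is inactive, but such a screen also collects active genes whose effect merely failed to appear. Here the selected 1BS arms may carry working Rf(multi), in which case your new females could shed pollen and contaminate hybrid seed with selfs.

I would not expect reliable sterility. A nearly sterile F1 in this cytoplasm does not demonstrate a nonrestoring allele, however fertile its counterpart. On the limited evidence available, the likeliest outcome is a return to about 2 seeds per spikelet in the first backcross, at the same single dose. Why the F1 fails is unknown.

Please add a stage before choosing donors. Pollinate each sterile F1 with the existing 1RS.1BL maintainer, identify the 1B + 1RS.1BL offspring, and compare their bagged seed set with that of a single-dose restorer and the sterile tester. Drop cultivars whose families recover. Advance only those that stay sterile over further backcrosses and with a second tester.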